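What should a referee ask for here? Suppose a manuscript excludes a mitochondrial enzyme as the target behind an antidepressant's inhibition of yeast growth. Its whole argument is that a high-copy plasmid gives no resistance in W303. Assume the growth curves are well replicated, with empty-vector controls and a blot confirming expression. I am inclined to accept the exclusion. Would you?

I would not. The blot establishes that the protein is made, but a real target can be overproduced without any detectable benefit. The ferredoxin Yah1 is a good counterexample. Extra copies do nothing measurable for W303 in copper, although weakening Yah1 makes that strain copper-sensitive. They do protect BY4741, which has a mutation in the transcription factor Hap1, and repairing HAP1 suppresses the protection. Whether that reflects frailer mitochondria or merely a shift in the assay's useful range, the authors' logic would have discarded ferredoxin.

Their drug need not follow copper's pattern, but an exclusion has to deal with that possibility. Request two experiments. First, they should compare plasmid with empty vector in both W303 and another background, such as BY4741, adjusting the drug to slow each moderately. Second, they should check whether a partial loss-of-function allele sensitizes W303 at a concentration its parent barely notices. Any hit then needs evidence that the enzyme itself is impaired, since pathway neighbors can rescue too.

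Recommend revision, with the exclusion withdrawn unless those experiments support it.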